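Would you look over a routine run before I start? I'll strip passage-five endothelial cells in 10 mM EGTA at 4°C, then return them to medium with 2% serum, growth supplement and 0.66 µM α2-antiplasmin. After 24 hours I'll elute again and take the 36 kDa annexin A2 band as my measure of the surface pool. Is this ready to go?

Your protection closes one path to cleavage in a medium that could offer several. When another path stays open, the outcome persists and the one you closed seems unimportant. Fungal geneticists see that pattern with fludioxonil: a mutant missing the sensor for this fungicide can still respond to very high doses, through a bypass that remains unexplained.

In your wells, plasmin is the closed path and a different protease is the bypass. Protein will still be clipped, so the 36 kDa band will understate the surface pool.

It needs one addition. Much of the 33 kDa form comes from a chymotrypsin-like activity, probably in serum, while plasmin produces a fragment of practically the same size. Keep your α2-antiplasmin and add 30 µM chymostatin from the start, freshly prepared because it is short-lived in water. Include untreated and single-inhibitor wells, and use a C-terminal antibody. Quantify the full-length band once the doubly treated lane shows only very faint signal beneath it.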